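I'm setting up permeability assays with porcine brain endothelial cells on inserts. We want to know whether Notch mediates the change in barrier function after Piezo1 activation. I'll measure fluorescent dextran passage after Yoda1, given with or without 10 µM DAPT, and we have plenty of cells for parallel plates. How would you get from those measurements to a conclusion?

Most people would start by calling the difference between Yoda1 alone and Yoda1 plus DAPT the Notch component. That assumes both groups get the same calcium signal. In static human cardiac microvascular cells, they don't: DAPT applied alongside 0.5 µM Yoda1 reduces it, for unknown reasons. The size, about 30%, comes from limited evidence, and you will have to find out whether pig cells behave similarly.

Begin with calcium, because it determines how you read everything else. Incubate parallel cultures in 2 µM fura-2-AM for an hour, wash for 30 minutes, and collect 60 seconds of baseline before adding Yoda1. Match the barrier assay's concentrations and order of addition. Run every inhibitor against its vehicle, include agonist-free controls, and compare the integrated, baseline-subtracted 340/380 ratios. Don't use the percentage decrease to correct dextran flux, which need not track calcium proportionally.

Next, take 5 µM GI254023X through both assays. This ADAM10 inhibitor suppresses Notch1 cleavage in the human cells while leaving no detectable mark on calcium. Your recordings will show whether it spares calcium in yours.

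Then establish that each drug blocks Notch. In the human cells at 0.2 µM Yoda1, suitable readouts are cleaved Notch1 after 30 minutes and HES1, HEY1 and DLL4 mRNA after two hours. Express everything relative to the shared vehicle group. Both inhibitors depress resting cleaved Notch1, making their own baselines poor denominators.

To single out Notch1, try knocking it down, as both proteases cut other proteins. Recheck calcium after any knockdown, including ADAM10.

Should DAPT leave calcium alone, this confound is unlikely. Should it lower calcium, conclude that the pathway contributes only if a calcium-sparing blocker also blunts the permeability change. If DAPT is the only treatment that does, write the result up as inconclusive and mention weaker calcium signalling as a possible cause.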